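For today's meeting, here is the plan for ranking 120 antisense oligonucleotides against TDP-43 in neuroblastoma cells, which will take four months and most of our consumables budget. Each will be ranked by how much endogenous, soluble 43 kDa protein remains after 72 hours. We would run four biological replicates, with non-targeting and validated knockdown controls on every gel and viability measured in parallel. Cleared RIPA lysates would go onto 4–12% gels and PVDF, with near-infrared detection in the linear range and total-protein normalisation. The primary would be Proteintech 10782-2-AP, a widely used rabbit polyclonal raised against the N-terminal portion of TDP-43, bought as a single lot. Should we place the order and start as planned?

I have 120 oligonucleotides in four replicates, so 480 lysates. With a ladder and controls on 15-well gels, that is about 40 gels, or three a week with room for repeats. The workload fits, so what matters is whether anything could scramble the ranking.

Is 72 hours long enough? If the protein has a half-life of about a day, three half-lives leave an eighth of the starting pool, and cell division dilutes it further. Even with a slow start, good oligonucleotides should pull well clear of poor ones, and the validated knockdown will show the available window.

I know that TDP-43 represses its own expression through its transcript, so falling protein will release that brake. This could make weak oligonucleotides look inactive. But I am ranking the protein left after the cell has compensated, and one that loses to the feedback deserves its low place.

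Could protein move into the RIPA pellet and imitate knockdown? Stress can make TDP-43 insoluble, but lowering its concentration should generally work against aggregation. A toxic oligonucleotide remains a possible exception, which the parallel viability measurement should help flag. The stated endpoint is also soluble protein, so discarding the pellet fits the question.

Then there is the antibody. From what I know of this reagent, it detects endogenous full-length TDP-43 well. An N-terminal immunogen might matter if I were counting C-terminal fragments, but I am reading an intact 43 kDa band, separated by size from the familiar 25 and 35 kDa species. An unrelated protein at the same position would show up as a stubborn floor in the knockdown control on the very first gel. One lot removes drift between batches.

Finally, with perhaps 20% variation between replicates, four give a standard error near 10% of each value. I may not separate close neighbours, but I will easily tell 20% remaining from 50%.

None of these objections gives me a reason to change the design, and I am confident in it. We should place the order and start as planned.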